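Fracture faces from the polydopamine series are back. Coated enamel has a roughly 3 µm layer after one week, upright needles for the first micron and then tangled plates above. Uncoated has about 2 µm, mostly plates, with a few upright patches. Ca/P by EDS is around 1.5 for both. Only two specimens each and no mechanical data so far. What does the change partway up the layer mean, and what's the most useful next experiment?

The change most likely marks where the surface stops controlling growth, probably because the bath is supersaturated enough to deposit mineral regardless of the coating. Polydopamine binds calcium and encourages dense nucleation, so crowded crystals grow upright, possibly helped by the enamel beneath. Farther out, the solution takes over and produces the same plates you see on uncoated enamel. With two specimens each, that pattern is more convincing than the thickness difference.

The second possibility is that the bath changed during the week, since falling pH or exhausted fluoride favors plates. The third is that the plates formed in solution and settled. They could be octacalcium phosphate or calcium-deficient apatite, and a Ca/P of 1.5 cannot decide between them, because EDS on a layer this thin mixes both zones with the underlying enamel.

The most useful next experiment is a time course comparing your bath, with and without daily replacement, against a slower-depositing medium such as artificial saliva, replaced daily. Take coated and uncoated slabs at one, three and seven days, with at least three per condition, matched by tooth. Mount them vertically to limit settling, mask a strip as a thickness reference, and record pH and calcium in the spent solution. Also incubate each medium without enamel for a day at 37 °C. If it clouds or leaves sediment, lower calcium, phosphate or pH.

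If saliva gives needles throughout and little on uncoated enamel, your bath was masking the coating's effect. Extend the incubation if that layer is thin. If fresh solution extends the needles, the bath was running down. If you already replace it daily, compare against a fivefold larger volume instead. If the switch stays at about one micron in every bath, the surface probably has a limited reach. Plates that vanish with vertical mounting or brief sonication were probably loose deposits.

Meanwhile, run grazing-incidence XRD on what you have, starting at 3 degrees two-theta. With copper radiation, a peak near 4.7 degrees identifies octacalcium phosphate, though its absence doesn't exclude a small amount. Check that the needles are not plates seen edge-on by imaging from a second direction.

If plates persist, try 1 to 2 ppm fluoride in both groups. It favors needle-like apatite, though it may not give alignment in a strongly supersaturated bath. Leave nanoindentation until the layer is uniform, as it would now mostly measure the porous top.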